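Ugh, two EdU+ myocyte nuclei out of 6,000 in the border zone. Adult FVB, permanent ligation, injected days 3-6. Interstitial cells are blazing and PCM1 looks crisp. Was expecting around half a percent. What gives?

Most likely you injected too early. In adult FVB mice, myocyte DNA synthesis peaks around days 12 to 15, well after the interstitial burst. Half a percent fits that peak, and your 0.03% fits the first week. Bright interstitial cells show the chemistry works.

1. Each injection labels for only a few hours, so inject daily on days 12 to 15 and harvest on day 17. The peak is approximate, so add a neighboring window or run a minipump through day 19.
2. A generous border zone dilutes positives. Recount within about 200 µm of the scar at several levels. Do this now, since it needs no new mice.
3. PCM1 disperses during mitosis, so you could miss a few cells. Check EdU-positive nuclei against troponin and WGA.

Two events give a very loose estimate, so count more hearts. If later labeling agrees, believe the low rate.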